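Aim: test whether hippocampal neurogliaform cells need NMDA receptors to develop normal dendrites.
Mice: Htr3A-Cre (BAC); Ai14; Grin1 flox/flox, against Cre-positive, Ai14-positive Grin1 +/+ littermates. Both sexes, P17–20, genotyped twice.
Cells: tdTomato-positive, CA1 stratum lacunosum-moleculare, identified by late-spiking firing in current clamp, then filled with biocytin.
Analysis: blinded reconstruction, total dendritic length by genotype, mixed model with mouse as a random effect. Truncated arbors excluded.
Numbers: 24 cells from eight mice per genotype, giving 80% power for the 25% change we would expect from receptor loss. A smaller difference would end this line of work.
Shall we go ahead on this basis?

Both groups carry the BAC transgene and Ai14 and come from the same litters, so Cre toxicity, insertion effects and background are shared. Blinding protects the tracing, and the mixed model accounts for cells from the same mouse. Excluding truncated arbors could remove larger cells preferentially, and receptor loss could alter late spiking, so the result will describe recoverable, late-spiking cells. Neither filter, however, establishes that the sampled cells differ in the intended way.

That difference is inferred from genotype and red fluorescence. Genotyping twice confirms that the floxed alleles were inherited, while tdTomato shows that one highly sensitive reporter locus recombined. Receptor loss requires excision of both Grin1 copies and then turnover of existing protein. Weak or transient expression from a BAC driver could turn a cell red while leaving it with NMDA receptors. Current-clamp identification and biocytin filling would not reveal this.

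The risk matters because the power calculation assumes that every mutant cell has lost the receptor. If only half have, a true 25% change becomes about 12.5% in the group mean, with added variance. The study would probably miss it, and the project would end on a result that says little about whether the receptors are needed. More mice would only estimate the diluted effect more precisely.

Deletion may well be efficient, but it should be measured before the reconstructions begin. In a few mice of each genotype, record from roughly a dozen red, late-spiking cells per group, measuring evoked NMDA currents with magnesium block relieved and AMPA responses as evidence of successful stimulation. Use animals younger than the study age, around the start of the second postnatal week, since loss by P17 alone could follow much of dendritic growth.

If NMDA currents are clear in controls and absent from nearly all mutant cells, proceed as designed. If a substantial fraction retains them, switch to an earlier or stronger deletion strategy before allowing a small difference to end the work.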